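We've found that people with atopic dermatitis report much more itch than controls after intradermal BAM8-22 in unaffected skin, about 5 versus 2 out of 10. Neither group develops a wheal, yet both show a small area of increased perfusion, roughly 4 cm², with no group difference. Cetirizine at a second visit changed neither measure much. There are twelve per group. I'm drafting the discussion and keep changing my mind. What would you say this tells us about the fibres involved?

Your results suggest enhanced itch signalling through a largely histamine-independent pathway, but they don't identify the fibres or locate the sensitisation.

- BAM8-22 activates MRGPRX1, making mechanosensitive polymodal C fibres the leading candidates, possibly with thinly myelinated fibres. The absent wheal and small cetirizine effect argue against much contribution from mast cell histamine.

- The small perfusion response fits this reading. Widespread axon reflex flare depends mainly on mechanically insensitive C fibres, but 4 cm² could reflect limited neuropeptide release or simply the injection. Even 100 µl of saline can produce roughly 3 cm² on laser Doppler imaging without itch or wheal. This may not hold in every lab, so check against an equal volume of your own vehicle before attributing the response to BAM8-22.

- More itch without more vasodilation could mean greater firing in fibres that produce little flare, or central amplification. Twelve per group could also miss a modest perfusion difference, so give its confidence interval.

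I would write: "Unaffected atopic skin showed enhanced BAM8-22 itch that was largely resistant to H1 blockade, without a detectable increase in vasodilation relative to controls. This is consistent with sensitisation of a nonhistaminergic pathway, possibly involving polymodal afferents, although peripheral and central mechanisms cannot be distinguished. The local vasodilation may reflect the injection itself."

For a follow-up, add vehicle and histamine sites, the latter also confirming that cetirizine worked. Assigning the effect to a fibre class would need more direct evidence, such as microneurography.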